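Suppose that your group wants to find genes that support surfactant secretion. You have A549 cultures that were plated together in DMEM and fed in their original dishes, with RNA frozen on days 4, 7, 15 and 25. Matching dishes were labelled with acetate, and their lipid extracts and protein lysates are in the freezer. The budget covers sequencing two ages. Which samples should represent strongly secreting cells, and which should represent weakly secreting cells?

Most people would choose day 25 as the strong secretor, because growth has stopped, lipid has built up and surfactant protein A is abundant. That choice would turn the comparison upside down. In these cultures, secretion per unit protein crests at about one week. By day 25, phosphatidylglycerol synthesis has all but ceased, and you should expect something like a third of the cells to be dead or dying. Your supposed surfactant genes could largely be stress genes.

So make day 7 your provisional high group. Because the precise peak is not firmly known, count those frozen extracts before paying for sequencing. Multiply medium lipid counts per millilitre by the volume collected, divide by cell protein, and rank the ages by that number.

For the lower group, take day 4 if your counts agree. An old culture also secretes poorly, but it brings cell death into the contrast. Remember, too, that day 4 cells make phosphatidylglycerol well, so this comparison concerns secretion. Age and density still differ between your groups, which means that any candidate gene needs a direct test.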